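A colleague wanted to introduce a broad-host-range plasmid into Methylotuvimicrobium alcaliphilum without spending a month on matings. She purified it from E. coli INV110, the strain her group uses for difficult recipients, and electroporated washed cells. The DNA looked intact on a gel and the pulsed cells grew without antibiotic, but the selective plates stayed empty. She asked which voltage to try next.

The detail that matters is INV110, which lacks both Dam and Dcm methylation. Unmethylated DNA helps in bacteria that attack methylated sites, but in M. alcaliphilum it can eliminate transformation. The marks may shield the plasmid from the recipient's nucleases, although that explanation is unproven. A voltage series with this DNA could leave every plate empty.

She should first move the plasmid into a Dam⁺ Dcm⁺ host such as TOP10 and purify it again. Alongside it, she should pulse a known replicating vector from that host and a sample without DNA. If only the known vector yields colonies, her construct or its preparation is suspect. Voltage is worth tuning once the DNA source is settled, and colonies should be confirmed by PCR.

The evidence for the host effect is narrow, so including an equal mass of her old preparation is a useful check. If her vector is IncP and still establishes poorly, the wild type's native plasmid may be competing with it, and a cured recipient is worth considering.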